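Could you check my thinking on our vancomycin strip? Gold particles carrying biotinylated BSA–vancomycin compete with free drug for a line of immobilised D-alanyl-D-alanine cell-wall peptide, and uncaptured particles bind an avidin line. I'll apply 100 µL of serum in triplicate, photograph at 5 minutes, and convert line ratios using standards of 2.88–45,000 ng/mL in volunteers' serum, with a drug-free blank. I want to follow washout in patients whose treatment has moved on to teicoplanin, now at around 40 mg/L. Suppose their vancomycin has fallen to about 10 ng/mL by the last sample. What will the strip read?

It will read far too high, probably in the thousands of ng/mL or more, although only 10 ng/mL is really there.

What makes me say so is your capture line. D-alanyl-D-alanine is the target of teicoplanin as well as vancomycin, and teicoplanin binds it at least comparably well. It will occupy the peptide and send more gold on to the avidin line, exactly as vancomycin would.

Is there enough to matter? At 40 mg/L, you have 40,000 ng/mL, a 4,000-fold excess by mass. Protein binding helps a little, but even with 90–95% bound, roughly 2,000–4,000 ng/mL remains free. I can't give an exact reading without the relative response on your strip, but the washout curve will flatten at a false plateau that tracks teicoplanin. Your volunteer standards and blank won't reveal this, and the triplicates will share the error.

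I'd measure these samples by LC-MS/MS validated down to 10 ng/mL. To see the size of the interference, run vancomycin-free serum spiked with 40 mg/L teicoplanin.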